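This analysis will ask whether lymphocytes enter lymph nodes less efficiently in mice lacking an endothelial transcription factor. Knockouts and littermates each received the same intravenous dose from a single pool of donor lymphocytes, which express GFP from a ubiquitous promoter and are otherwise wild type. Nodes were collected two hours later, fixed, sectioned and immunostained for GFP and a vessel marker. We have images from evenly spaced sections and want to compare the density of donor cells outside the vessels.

We will use routine staining and a common detection threshold. Counts in mutants need extra validation when the mutation could lower the marker within the counted cells, since dim cells would then be mistaken for missing ones. In this experiment, only the hosts carry the mutation. The counted cells come from one donor pool and arrive with the same GFP content, so that concern does not apply.

An analyst blind to host genotype will outline each node, set the threshold against background and count GFP-positive cell profiles. Each profile will be classified as inside or outside a vessel. Folded and torn regions will be excluded under the same rules for all animals.

For each mouse, we will divide the total number of extravascular donor cells by the total node area examined. We will compare these values between genotypes and report the difference with its confidence interval. A lower value in knockouts will be read as a lower density of donor cells in the tissue, with no further optimization of the stain.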